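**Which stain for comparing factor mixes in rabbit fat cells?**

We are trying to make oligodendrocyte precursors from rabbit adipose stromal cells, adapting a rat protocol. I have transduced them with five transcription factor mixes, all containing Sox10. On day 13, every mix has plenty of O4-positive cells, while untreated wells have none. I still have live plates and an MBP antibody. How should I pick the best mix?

**Best answer:** In rat adipose stromal cells, Sox10 alone induces O4 and proliferation without full conversion, so O4 flatters incomplete mixes. MBP won't help, since the starting cells already express some. Myelin-associated glycoprotein (MAG) is absent initially and appears unusually early in conversion. Wait until about weeks four and six, then rank by the percentage of cells that are MAG-positive with small bodies and branched processes. This rests on one laboratory's rat work, so establish markers and timing in rabbit with vector-only and Sox10-only wells, rejecting any marker either expresses widely.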